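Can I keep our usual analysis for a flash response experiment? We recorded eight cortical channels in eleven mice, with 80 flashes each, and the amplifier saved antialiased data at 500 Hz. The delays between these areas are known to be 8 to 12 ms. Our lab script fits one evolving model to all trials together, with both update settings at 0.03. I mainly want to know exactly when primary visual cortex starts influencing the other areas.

Go ahead and fit all trials jointly, using six lags to cover your longest delay and leaving both constants at 0.03.

Assuming your script is a General Linear Kalman Filter, joint fitting runs into trouble when constants of that size meet sampling rates of roughly 1000 Hz and above. Covering the delays then takes many lags, and the quickly adapting model can overfit and obscure the driver. Your recordings are at 500 Hz, where the order is modest and your settings are in the recommended range. Your shortest delay still spans four samples. Fitting flashes individually and averaging would make the peaks later, which works against your timing question.

From the fitted coefficients, compute squared partial directed coherence, average over your band, and sum the outflow from primary visual cortex at each time point. Then make the routine checks. Its lead over the next strongest channel should have a 95% bootstrap interval above zero across mice, its latency should be physiologically sensible, and the answer should survive using five or seven lags.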